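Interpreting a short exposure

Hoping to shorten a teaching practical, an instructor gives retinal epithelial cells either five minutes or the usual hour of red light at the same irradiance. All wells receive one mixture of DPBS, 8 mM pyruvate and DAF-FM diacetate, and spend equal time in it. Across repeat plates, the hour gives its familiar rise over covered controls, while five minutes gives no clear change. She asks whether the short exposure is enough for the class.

Every well contains pyruvate, and the same mixture supports a response to the longer exposure. A flat result would cast suspicion on the buffer if fuel had been omitted or swapped, since that can abolish or invert red light's effect on the nitric oxide signal. Neither happened here, so read this as an ordinary dose comparison. Calculate 100 × (exposed − control)/control for each duration, with confidence intervals across independent plates. Five minutes gives too little response to demonstrate reliably under these conditions, and the instructor should keep the hour.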